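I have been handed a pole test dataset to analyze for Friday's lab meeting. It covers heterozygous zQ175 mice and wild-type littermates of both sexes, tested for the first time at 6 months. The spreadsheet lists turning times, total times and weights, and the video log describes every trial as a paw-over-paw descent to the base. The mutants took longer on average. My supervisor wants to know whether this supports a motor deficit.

A pole time is the sum of starting, turning and getting down, and an animal can get down by stepping, sliding or falling. Losing control can shorten the trip. That may be why BACHD mice from 2 to 12 months, and young N171-82Q mice, can finish ahead of controls despite poor rotarod scores, although the explanation is untested.

Here the log shows stepping all the way on every trial, so no slides or falls are shortening these times. Slowing is also what I would predict for heterozygous zQ175 mice of this age on this task. I can read longer times as poorer performance in the ordinary way.

I will calculate one mean per mouse, compare genotypes with a two-sided test allowing for sex, and report the difference with its confidence interval. Turning time gets the same treatment, and I will make the routine weight check. Pole results vary among labs, so I will judge the effect against our own littermates. If the difference holds, Friday's slide will say that slower descent supports a motor deficit.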